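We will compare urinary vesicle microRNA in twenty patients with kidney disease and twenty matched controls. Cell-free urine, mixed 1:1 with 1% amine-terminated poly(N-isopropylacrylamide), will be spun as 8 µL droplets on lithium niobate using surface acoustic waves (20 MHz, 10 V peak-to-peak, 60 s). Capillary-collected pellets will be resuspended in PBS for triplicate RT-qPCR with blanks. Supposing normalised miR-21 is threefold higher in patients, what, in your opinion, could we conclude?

Surface acoustic waves both spin and warm the droplet. Above roughly 32 °C, the polymer collapses and gathers vesicles into flocs, which the flow concentrates, so warming is part of the method. Could it overshoot enough to matter? A minute at this modest drive is unlikely to destroy microRNA, which tolerates brief heating well beyond body temperature, particularly inside vesicles. Both groups also receive identical treatment, so heating is not a credible source of a threefold difference.

Given clean blanks and a difference that is clear against between-person variation, I would conclude that miR-21 is relatively enriched in the patients' vesicle-containing urinary fraction. That makes it a candidate disease marker worth validating in an independent cohort.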